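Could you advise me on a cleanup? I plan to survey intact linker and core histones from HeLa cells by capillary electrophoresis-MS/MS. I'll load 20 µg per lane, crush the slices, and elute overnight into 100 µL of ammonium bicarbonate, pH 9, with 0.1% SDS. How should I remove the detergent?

Before you choose, notice that your sample brings a potential catalyst into whatever comes next. When conditions permit a second reaction, a preparation can manufacture species that pass for real ones. People sequencing RNA ends meet this when a primer meant only to start copying turns up in false tags, possibly because the enzyme copies the primer itself and then switches templates.

Your potential catalyst is the basic buffer, and the customary SDS remover, acetone, would give it something to work on. Acetone probably condenses there into compounds that react with histones, so you would undercount genuine forms and list invented ones.

The particulars have to be learned: the satellites come at +98 Da intervals, and H1 can disappear altogether. Don't count on ice or a short incubation to save you. Use trichloroacetic acid, which keeps H1 and gives a pellet you can redissolve. Drip 33 µL of 100% (w/v) stock into your eluate, giving about 25%. After 30 minutes on ice, spin at 10,000 × g for 10 minutes at 4 °C. Only now, with the pellet acidic, wash twice with 500 µL of cold acetone. Let all the solvent evaporate before adding any basic buffer.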